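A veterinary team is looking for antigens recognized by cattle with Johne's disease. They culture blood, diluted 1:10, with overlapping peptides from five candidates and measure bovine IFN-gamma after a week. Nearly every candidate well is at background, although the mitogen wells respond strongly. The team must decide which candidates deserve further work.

**Question 1. Should any candidate be dropped?**

No candidate should be dropped on this result alone. Week-long responses require continuing stimulation, and proteases in blood probably break down short peptides too quickly. Even a well-recognized antigen may then appear negative. The mitogen shows that the cells function, but says nothing about whether the peptides lasted.

**Question 2. How should the screen be repeated?**

The team should use recombinant proteins at 5 µg/mL, keeping endotoxin below about 0.1 EU/mL. They should include medium, mitogen, a known protein antigen, and an irrelevant protein made the same way, then subtract each animal's background on day seven. If proteins are unavailable, the peptides belong in an overnight assay, which favors circulating effector cells.

**Question 3. How can they check that the format was responsible?**

They should test a known antigen in both forms, overnight and for a week, in infected and unexposed cattle. Peptide responses that appear only overnight, while protein responses persist, suggest a format artifact. This check matters because the human evidence is limited and inconsistent, and cattle may differ.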